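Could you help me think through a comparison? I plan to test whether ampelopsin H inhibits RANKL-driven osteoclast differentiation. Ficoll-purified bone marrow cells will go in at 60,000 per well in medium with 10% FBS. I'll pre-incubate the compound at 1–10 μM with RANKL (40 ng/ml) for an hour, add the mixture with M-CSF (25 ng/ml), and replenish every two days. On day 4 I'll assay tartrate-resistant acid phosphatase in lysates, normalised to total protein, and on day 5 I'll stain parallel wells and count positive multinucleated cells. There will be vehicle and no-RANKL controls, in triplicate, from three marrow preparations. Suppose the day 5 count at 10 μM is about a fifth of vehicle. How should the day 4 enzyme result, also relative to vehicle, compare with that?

Both readouts follow RANKL-driven differentiation, but they capture different stages. Tartrate-resistant acid phosphatase appears in mononuclear precursors before fusion, so the lysate includes activity from cells that never qualify for your count. Fusion also depends steeply on the density of committed cells, so partial inhibition usually reduces the count more than the enzyme.

Could the compound simply be killing precursors? That would lower the count and raw activity, but dividing by total protein largely cancels cell loss from the enzyme result. Killing severe enough to explain an 80% drop should also be evident as much less protein per well and sparse cells in the stained wells, both of which you will already see. With those preserved, lower specific activity means less differentiation.

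Expect day 4 activity at 10 μM to be clearly below vehicle, moving towards the no-RANKL level, but probably less reduced than the count. As a rough estimate, it would be a quarter to two-thirds of vehicle, compared with a fifth for multinucleated cells.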